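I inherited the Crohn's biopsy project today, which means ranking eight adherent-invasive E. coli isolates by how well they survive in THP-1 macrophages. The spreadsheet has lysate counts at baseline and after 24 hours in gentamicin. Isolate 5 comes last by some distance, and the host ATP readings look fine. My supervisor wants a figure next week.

Isolate 5 could be getting out alive and dying in the drug. Well-wide ATP wouldn't expose a few macrophages ejecting bacteria. I'll rerun, wash twice at hour 22, give two antibiotic-free hours, and plate each well's supernatant (S) and lysate (L). My figure will pair L over baseline with S/(S+L), and high release will mean I can't claim clearance. I also need timed colony counts of each isolate's macrophage-free supernatant, since optical density can overlook early divisions. Any multiplication within those two hours means shortening the window.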